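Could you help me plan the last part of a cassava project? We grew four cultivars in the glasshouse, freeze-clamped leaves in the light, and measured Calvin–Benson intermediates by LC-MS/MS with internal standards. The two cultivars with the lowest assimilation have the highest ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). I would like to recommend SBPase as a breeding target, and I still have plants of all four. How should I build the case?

First find out how much of that SBP takes part in photosynthesis. In cassava, around half can remain unlabelled in ¹³CO₂, which would roughly double the ratio. It may be an inactive pool or a compound with the same retention, mass and fragments. Your standards cannot expose either.

1. Label all four cultivars. Nobody knows whether the unlabelled share varies among them, so you cannot borrow a factor or expect it to cancel. Supply humidified air with ¹³CO₂ at ambient concentration, at growth light and temperature.

2. Freeze-clamp leaves without shading them at intervals from ten seconds to sixty minutes. Collect unlabelled controls too.

3. Measure all isotopologues of SBP, S7P and the other intermediates, and correct for natural abundance. Enrichment is E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons and n is the carbon number.

4. Compare the plateaus. Most intermediates should reach at least 75–80%. If SBP does likewise, keep its total. If it stalls while its product S7P labels well, part of its signal lies outside the cycle. If everything is low, check gas delivery and photosynthesis.

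5. Estimate each active fraction as f ≈ 1 − m₀ at the plateau. This should roughly match E divided by the enrichment of well-labelled intermediates.

6. Report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio. This is a reasoned estimate, which assumes that the active pool turns over fully and the rest never labels.

7. Compare whole profiles from leaves under comparably limiting light, with and without SBP. Try normalising to fresh weight, chlorophyll, protein and each metabolite's share of measured carbon, though none of these repairs the ratio. Keep the conclusions that hold throughout.

If the slow cultivars still stand out, SBPase is a candidate. To establish control, you must then alter its activity and measure how assimilation responds.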